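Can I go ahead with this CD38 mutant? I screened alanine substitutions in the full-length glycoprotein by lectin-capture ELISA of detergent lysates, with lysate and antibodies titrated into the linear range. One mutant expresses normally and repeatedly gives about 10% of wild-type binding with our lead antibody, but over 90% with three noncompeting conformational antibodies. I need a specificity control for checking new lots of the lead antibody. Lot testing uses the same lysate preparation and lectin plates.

Yes, use it. The time to worry about a lysate ELISA is when someone takes retained binding as proof that a protein's fold tolerates substitution in the membrane. Extraction and lectin enrichment may change what the antibodies see, so that claim needs confirmation on cells.

Your lot testing uses the same lysate preparation and plates as your screen. You have therefore measured the antigen in exactly the state in which you will use it, and cell staining would not change your choice.

Make sure your percentages are background-corrected as 100 × (mutant − mock)/(wild type − mock). The usual requirements are expression of at least about 40% of wild type, test antibody binding below 25%, and noncompeting controls above 75%. Your numbers meet these comfortably.

For each new lot, run wild-type, mutant, and mock lysates in replicate within the linear range, alongside the previous lot. Include a noncompeting antibody to confirm that the mutant was captured. Describe the control as selectively losing lead antibody binding under your ELISA conditions.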